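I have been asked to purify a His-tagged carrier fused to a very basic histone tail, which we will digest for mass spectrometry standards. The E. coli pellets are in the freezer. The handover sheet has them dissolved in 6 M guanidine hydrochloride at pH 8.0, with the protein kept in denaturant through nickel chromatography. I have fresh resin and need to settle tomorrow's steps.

A basic tail makes me think of fusions that bind nickel badly in native lysates, perhaps because their tags are buried or tied up with host proteins. For those I would try sarkosyl overnight before spinning. Here, though, 6 M guanidine unfolds the protein and disrupts such associations, and the digest needs no native fold. I have no reason to add a detergent incubation. I will dissolve the pellets, centrifuge, load the supernatant, wash and elute with imidazole in denaturant, then remove guanidine from small samples for the routine gel.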